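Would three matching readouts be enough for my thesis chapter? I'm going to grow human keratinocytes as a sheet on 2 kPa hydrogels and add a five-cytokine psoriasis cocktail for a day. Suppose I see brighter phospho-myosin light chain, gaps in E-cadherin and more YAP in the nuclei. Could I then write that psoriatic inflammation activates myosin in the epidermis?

No. Psoriasis-like cytokines raise myosin light chain phosphorylation in monolayers, even on gels that soft, but lower it in reconstructed human epidermis at 24 hours. Broken junctions and nuclear YAP turn up in both, so they add no support.

Grow airlifted, stratified epidermis, allowing about two weeks plus sectioning. Treat it for 24 hours alongside untreated controls, stain sections for mono- and diphosphorylated light chain, and compare background-subtracted intensity per field. Expect weaker staining after treatment, and write your chapter's epidermal conclusion from those sections.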